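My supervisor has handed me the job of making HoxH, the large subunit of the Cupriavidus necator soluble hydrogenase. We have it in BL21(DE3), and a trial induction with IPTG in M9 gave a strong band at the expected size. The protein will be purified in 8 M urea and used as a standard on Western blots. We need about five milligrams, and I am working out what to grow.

Does the medium need any special attention? It would if I wanted active [NiFe] enzyme, since BL21 is bad at taking up nickel. With labs reporting conflicting optima, I would then test doses spanning 1 to at least 100 µM in our hands. But this protein goes into urea and then SDS, and a blot standard needs only the polypeptide. Metal loading is irrelevant. I'll keep the M9 and IPTG conditions, size the culture from the trial yield, purify as planned, and confirm purity and concentration before making aliquots.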